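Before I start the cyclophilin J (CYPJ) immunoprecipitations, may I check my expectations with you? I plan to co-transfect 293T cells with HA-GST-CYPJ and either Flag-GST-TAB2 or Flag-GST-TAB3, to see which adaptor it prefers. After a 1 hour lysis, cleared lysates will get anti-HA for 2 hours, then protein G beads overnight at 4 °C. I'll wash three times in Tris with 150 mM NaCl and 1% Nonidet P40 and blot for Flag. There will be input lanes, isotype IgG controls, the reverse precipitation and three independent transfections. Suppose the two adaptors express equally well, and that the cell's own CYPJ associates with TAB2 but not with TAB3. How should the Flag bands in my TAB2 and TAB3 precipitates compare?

Let's draw the constructs and mark every surface that can bind. We have CYPJ and the adaptor, but we also have GST on both bait and prey, and GST is a stable dimer. When the two fusions are made in the same cell, an HA-tagged subunit can pair with a Flag-tagged one regardless of what is attached.

Now we compare the two routes. Overexpression in 293T cells gives very roughly micromolar protein, while GST dimerises at far lower concentrations. With equal expression and random pairing, about half the Flag subunits would have an HA partner. Preferential pairing during synthesis could reduce that, but even a few percent would give a clear blot band. These dimers should survive 150 mM NaCl and 1% Nonidet P40, whereas a typical regulatory interaction may partly dissociate during dilution and washing. Genuine TAB2 binding would therefore add to a large shared background.

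Would our controls expose this? The IgG lanes will be clean because capture really does depend on anti-HA. The reverse precipitation will recover the same mixed dimers, and so will each new transfection.

We should expect clear Flag bands in both precipitates, probably of similar strength, with TAB2 perhaps somewhat stronger. That would wrongly suggest that CYPJ binds both adaptors. We should remove GST from at least one side, preferably both, and compare HA-CYPJ with Flag-TAB2 and Flag-TAB3. We would then expect TAB2 well above TAB3. With the existing constructs, HA-GST alone as bait would reveal the problem by bringing down both adaptors.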